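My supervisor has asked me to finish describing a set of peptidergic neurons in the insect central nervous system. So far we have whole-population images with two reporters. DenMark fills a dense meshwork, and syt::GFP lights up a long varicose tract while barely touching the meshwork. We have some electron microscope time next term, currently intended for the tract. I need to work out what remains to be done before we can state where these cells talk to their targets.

A peptidergic neuron can keep two vesicle pools in different places, and syt::GFP may show mainly the dense-core one. Our tract could be bright simply because it is packed with peptide. That leaves open whether the meshwork makes clear-vesicle synapses, so I cannot yet drop it from the microscope booking.

First I need single-cell clones with labeled membranes. In population images, one cell's axon crossing another's dendrite would fool me.

Next comes the experiment that matters most. I will map nsyb::GFP and peptide immunoreactivity alongside our two existing labels, asking separately about input, synaptic output and peptide release. If the meshwork has nsyb::GFP but lacks peptide, it probably both receives and makes synapses. If it lacks both vesicle reporters, I can call it input. Anywhere with every label is probably mixed and releases peptide too, while peptide-filled varicosities without DenMark point to peptide output, often outside synapses. I will put weak, unbroken label in primary neurites down to transport.

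Then I will cut serial sections of any disputed region and identify our cells by immunogold. My criterion will be clustered clear vesicles or a dense bar opposite a postsynaptic thickening, as insisting on T-bars could discard real contacts. I must follow the thin stretches between varicosities as well.

I should test our antibody on sections early. If it fails, I can express a peptide with a dependable antibody, provided I can distinguish the fibers that normally make it. To catch exocytosis, I will use 0.4% tannic acid for 30 minutes ahead of fixation.

Many peptide-poor profiles will carry no gold, so a few meshwork outputs would establish their existence without telling me their share. The idea that these reporters favor different vesicles also rests on staining in just one cell class. Ours might be cleanly polarized, but until I have checked, my draft will say that meshwork output is unresolved.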